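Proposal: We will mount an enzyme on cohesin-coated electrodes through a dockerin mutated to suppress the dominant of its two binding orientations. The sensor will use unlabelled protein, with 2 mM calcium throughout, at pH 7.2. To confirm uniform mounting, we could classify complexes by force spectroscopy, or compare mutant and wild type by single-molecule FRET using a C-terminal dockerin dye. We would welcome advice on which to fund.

Review: Most readers will ask whether the dockerin stays folded, but the calcium it needs is supplied throughout. My concern is that the second option certifies a molecule carrying an appendage that the working version lacks. Added bulk or charge can hinder one interaction and spare another, so a reassuring control may miss it. The A2A adenosine receptor with a large tag on its inner tail binds blockers normally but responds poorly to low doses of activators, probably because the tag impedes its signalling partner.

Here the spared interaction would be binding in the orientation you want, and the hindered one would be binding in the orientation you hope to remove. You would credit the mutation with the dye's work, and then coat your electrodes with a mixture.

This does happen with dockerin. A dye, even at the terminus, can make a slight mutational effect look total, while labelled wild type still displays two peaks. The suppressed orientation may remain the majority in your sensor.

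Please fund force spectroscopy. Tether at defined sites, assign orientations from whole traces, and check that the fractions hold across pulling speeds. Run the mutant with and without dye in that same assay, ideally with both forms of wild type. Since brief contacts may not reflect an aged coating, vary the contact time too. Base any claim of uniformity on the unlabelled mutant.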